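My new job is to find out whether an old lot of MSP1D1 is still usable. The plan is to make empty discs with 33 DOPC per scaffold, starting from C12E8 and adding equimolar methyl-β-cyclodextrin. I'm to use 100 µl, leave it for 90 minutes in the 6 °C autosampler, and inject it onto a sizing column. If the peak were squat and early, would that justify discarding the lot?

This test blames one ingredient for the outcome of a whole assembly, and that assembly will be set off abruptly at a low temperature. Perfectly good parts can fit together badly if they're driven out of solution faster than they can reorganise.

I think that applies here, with cyclodextrin probably seizing the detergent before the lipid has had time to redistribute. Whatever the mechanism, sound MSP1D1 and DOPC give low, broad, early peaks when assembled cold. That is just what I'd be calling spoiled scaffold, so I could throw away a good lot.

I mustn't treat fluid DOPC as proof that the conditions are adequate, or 90 minutes as a substitute for warmth. A fair test needs about 30 °C. I'll hold the mixture there for 5 minutes, add the cyclodextrin all at once, mix, and give it 10 minutes more. Then I'll chill it, spin it and run the column cold, comparing height and width at 280 nm with a fresh lot treated identically. The sample goes into the autosampler only after its warm incubation is over.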